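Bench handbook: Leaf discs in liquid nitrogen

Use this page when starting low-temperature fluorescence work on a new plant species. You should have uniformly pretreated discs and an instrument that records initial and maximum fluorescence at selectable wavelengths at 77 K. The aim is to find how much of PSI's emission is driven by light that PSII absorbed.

1. Record the Fm spectrum and R = Fv/Fm at 690 and 730–780 nm first, because direct PSII light raises R and mimics spillover.

2. Detect PSI where R is lowest, usually near 750 nm. Going redder increases contamination, because PSII's tail outlasts the PSI band.

3. Fit R = γR690 + (1 − γ)RI, with γ = (a + bλ)/Fm, for a, b and RI (pure PSI's ratio), because even the minimum retains a PSII share, γ.

4. Report spillover as (R/R690 − γ)/(1 − γ). Include results for γ = 0–0.20, since γ is an estimate.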